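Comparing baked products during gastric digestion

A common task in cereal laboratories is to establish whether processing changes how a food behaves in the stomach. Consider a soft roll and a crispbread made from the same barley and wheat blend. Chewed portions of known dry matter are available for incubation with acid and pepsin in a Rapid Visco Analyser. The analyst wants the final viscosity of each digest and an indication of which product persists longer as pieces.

The ordinary cup is poorly suited to this task. Its smooth wall lets a cohesive bolus rotate with the paddle, delaying breakdown and producing a viscosity error of unknown size and direction.

Fit three vertical plastic baffles, 1 × 1 × 50 mm, to the wall at 120° spacing. Retain the standard paddle, so that the bolus is worked against fixed edges across a gap of approximately 1 mm. Confirm in a preliminary run that nothing jams or rides on the paddle. Digest about 25 ml at 12.5% solids, pH 3, 37 °C and 120 rpm for 120 minutes, saving raw readings every second.

The final baseline gives a comparative apparent viscosity. Transient spikes probably arise when fragments above roughly 2 mm catch at a baffle, and they form a qualitative record of disintegration. Expect them to last some 20 minutes for readily dispersed bread and up to about an hour and a half for cohesive crispbread.

Experience with these settings is limited. Verify breakdown by neutralising with bicarbonate and wet-sieving the same day through meshes from about 3 to 0.25 mm.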